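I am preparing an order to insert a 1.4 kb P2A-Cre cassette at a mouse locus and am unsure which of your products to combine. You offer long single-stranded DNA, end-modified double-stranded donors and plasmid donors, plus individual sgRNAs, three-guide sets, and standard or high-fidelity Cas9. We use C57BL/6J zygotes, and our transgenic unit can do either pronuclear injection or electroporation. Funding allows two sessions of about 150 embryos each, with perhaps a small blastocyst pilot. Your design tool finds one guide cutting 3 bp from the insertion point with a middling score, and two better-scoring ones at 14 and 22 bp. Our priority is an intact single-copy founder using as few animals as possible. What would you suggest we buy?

I'd buy the long single-stranded donor, the individual sgRNA cutting at 3 bp, and standard Cas9 protein. Proximity usually outweighs score, single strands concatemerise less, and high-fidelity Cas9 can weaken a middling guide.

1. Order roughly 100 nt arms, ensuring that insertion destroys the guide target.

2. Pilot the guide on about 20 blastocysts before finalising the donor. If it cuts poorly, use the 14 bp guide alone.

3. Use pronuclear injection, since donors this long electroporate poorly. Start around 30 ng/µl Cas9, 15 ng/µl sgRNA and 10 ng/µl donor.

4. Genotype before committing to session two, sequencing across the insert and both arms. Confirm copy number by ddPCR in the F1, since founders are often mosaic.

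If single-strand synthesis fails, choose the end-modified double-stranded donor.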